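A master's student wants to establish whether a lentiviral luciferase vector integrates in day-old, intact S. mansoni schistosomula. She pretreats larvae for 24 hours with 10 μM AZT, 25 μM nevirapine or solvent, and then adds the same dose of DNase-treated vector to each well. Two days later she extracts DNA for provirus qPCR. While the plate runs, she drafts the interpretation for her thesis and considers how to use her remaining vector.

**1. If integration occurred, how should the three groups compare?**

She should expect similar signals, possibly higher with drug. Unlike mammalian cultures, intact schistosomula can retain the full provirus signal under antiretroviral treatment, so equality does not show failure. This expectation rests on limited work, and modest inhibition remains possible.

**2. Does including nevirapine make the comparison decisive?**

It does not. Nevirapine avoids AZT's need for activation, yet it too can leave the signal intact. Drug exclusion and export are untested explanations. Trying her stocks on mammalian cells would check the reagents without showing that they act inside worms.

**3. What should she do with the remaining vector?**

She should compare an active dose with an equal dose kept at 65°C for two hours. The heated group's vector cDNA should be near background at 24–48 hours, with provirus clearly below the active group's. She should also sequence junctions, seeking the vector's terminal CA joined directly to at least 30 uniquely mapped host bases at mapping quality 30. Passing both checks supports integration. Failing either suggests plasmid carryover or unintegrated DNA.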